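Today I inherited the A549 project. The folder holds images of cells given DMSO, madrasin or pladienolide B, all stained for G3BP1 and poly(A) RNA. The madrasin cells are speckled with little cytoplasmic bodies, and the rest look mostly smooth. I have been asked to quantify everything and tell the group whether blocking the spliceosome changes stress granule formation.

My DMSO cells have no granules to lose, so counting this folder would miss suppression, which is what I should expect from splicing inhibition. I need new coverslips with every treatment, plus and minus 0.25 mM arsenite for the last half hour.

I'll try 0.5 μM pladienolide B for 6 and 24 h, since granules should shrink before they disappear. That means recording area, nested by experiment, as well as percent positive cells. Those timings rest mostly on one cancer line, so I'll pilot them. SF3B1 knockdown, isoginkgetin and thapsigargin stress can then confirm any loss.

What about the little bodies? G3BP1 and poly(A) don't identify them, and adding TIA1 wouldn't either. I expect madrasin puncta to lack eIF3b, eIF4B and RPS6, so I'll profile each, with arsenite granules as my positive control. They should also withstand cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), without a rise in phosphorylated over total eIF2α.

For now, I can tell the group only that madrasin induces puncta containing G3BP1 and poly(A) RNA.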